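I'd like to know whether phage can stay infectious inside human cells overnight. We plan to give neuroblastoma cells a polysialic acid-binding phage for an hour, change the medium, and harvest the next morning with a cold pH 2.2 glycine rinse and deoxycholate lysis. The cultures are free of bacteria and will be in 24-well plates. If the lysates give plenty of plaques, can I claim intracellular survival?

Best answer: Most people would first ask whether the phage multiplied overnight, but it can't without host bacteria, and your cultures have none.

I'd look instead at how you assign location. You're calling something internal because it withstands a wash and appears when the sample is broken up. Any wash spares some attachments, and whatever it spares joins the count. People studying bacterial walls meet this when a protein resists salt and detergent, comes free on wall digestion, and is declared covalently anchored, though it may only have been tightly stuck.

Your equivalent is phage holding on to polysialic acid on the outer membrane. It could spend the night there and still form plaques, so you might report survival even if the cells destroyed every particle that entered.

The glycine doesn't exclude that. The evidence is qualitative, but acid can leave this phage on cells while damaging them, and proteases don't fully inactivate it either. At harvest, compete it off with 1 mg/mL soluble polysialic acid in fresh medium, three times for five minutes at 37 °C, and follow with five PBS washes. Take matched cells through everything except lysis and titer both. If the unlysed count is only a small share of the lysed one, subtract it and report the remainder as infectious intracellular phage.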